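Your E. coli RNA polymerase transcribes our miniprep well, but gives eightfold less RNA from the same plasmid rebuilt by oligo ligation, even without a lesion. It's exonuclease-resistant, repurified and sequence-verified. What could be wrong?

My best bet is that the rebuilt plasmid has lost its supercoiling. Miniprep DNA is negatively supercoiled, which helps E. coli RNA polymerase melt the promoter, whereas ligation leaves a relaxed circle. That can easily cost eightfold at a sensitive promoter, and neither sequencing nor exonuclease resistance would reveal it.

Run both templates on 1% agarose without ethidium and stain afterwards. Relaxed circles will run as a slow cluster of bands near the nicked position. The decisive test is to linearize both outside the transcription unit, clean them up together and transcribe equal amounts. If the gap disappears, topology is responsible.

These are the causes I'd consider, in order:

1. The template is relaxed. Treat it with E. coli gyrase and 1 mM ATP in the supplier's buffer for about an hour at 37 °C, then repurify and confirm supercoiling on a gel. Alternatively, ligate in the presence of ethidium bromide and extract the dye thoroughly, which leaves negative supercoils. You'll need to titrate the dye.
2. There is less template than you think. Residual oligos and nucleotides inflate A260, so compare the linearized samples on a gel and match them by band intensity.
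3. An inhibitor survived purification. Leftover oligos can bind the polymerase, and salt or intercalating dye can also interfere. Mix the two templates and see whether the miniprep's output falls. If so, use gel filtration followed by ethanol precipitation and a 70% wash.

If the linearized templates still differ and those checks are clean, suspect chemical damage that sequencing missed. Rebuild with a fresh, PAGE-purified oligo and avoid UV exposure during purification.

Should supercoiling prove awkward, use relaxed templates throughout with a strong promoter such as T7 A1, and try about 50 mM KCl with a 10 to 15 minute preincubation at 37 °C. Either way, compare your lesion construct with a lesion-free plasmid rebuilt alongside it, so that differences in preparation aren't mistaken for a lesion effect.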